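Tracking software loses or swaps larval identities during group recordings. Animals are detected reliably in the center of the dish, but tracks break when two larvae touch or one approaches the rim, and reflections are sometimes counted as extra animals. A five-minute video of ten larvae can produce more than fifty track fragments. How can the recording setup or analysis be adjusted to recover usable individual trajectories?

I'd fix the images first, because rim losses and reflections are largely avoidable, and then handle collisions in software. To see which matters most, plot where fragments start and end. A ring at the edge implicates the rim or lighting, while breaks where two tracks meet are collisions.

Keep the larvae away from the wall by using a larger arena, such as a 15 cm dish or a 22 cm square plate of about 2% agar, and start them spaced apart near the center. Remove the lid and surface droplets, and rinse off food. Light from a low angle at the sides, ideally with infrared LEDs and a matching camera filter, over a matte black background or charcoal-darkened agar. Shield the rig from room light and lock focus, gain and exposure. Around 10 frames per second and at least 30 pixels along each larva is a good starting point.

For analysis, including your existing videos, mask the rim and subtract a median background built from frames across the recording. Accept objects of roughly half to one and a half times the typical larval area, treating larger blobs as collisions. Cap the count at ten, limit movement to what a larva can manage, roughly 2 mm per second for third instars, and bridge gaps of a second or two using position and heading. Exclude those interpolated frames from speed and turning measurements.

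If swaps persist, try TRex or idtracker.ai, but check a video by hand, since larvae look alike and change shape. Reviewing only the contacts is usually manageable with ten animals.

If you just need group speed or turning rates, fragments longer than about 30 seconds are often enough, with the dish as the replicate. When identity must hold for the full five minutes, drop to three to five larvae per dish, or film single animals in separate arenas under one camera.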